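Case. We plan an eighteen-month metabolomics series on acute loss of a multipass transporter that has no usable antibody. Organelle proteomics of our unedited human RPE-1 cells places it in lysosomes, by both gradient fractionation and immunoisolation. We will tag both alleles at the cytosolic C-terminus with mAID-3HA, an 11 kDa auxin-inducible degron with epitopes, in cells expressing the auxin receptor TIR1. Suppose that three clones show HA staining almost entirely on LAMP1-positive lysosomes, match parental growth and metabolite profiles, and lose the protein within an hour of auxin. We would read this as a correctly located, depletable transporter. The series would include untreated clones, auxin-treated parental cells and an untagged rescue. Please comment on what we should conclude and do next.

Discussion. The proposed reading depends on the tagged transporter behaving like the native one. A C-terminal tag can mask a sorting signal, and damaged membrane proteins are often sent to lysosomes for disposal, so overlap with LAMP1 alone would be ambiguous. Here, however, two different separation methods place the unedited protein in lysosomes in the same cell type. The staining agrees with evidence that owes nothing to the tag, leaving little reason to suspect misrouting.

The tag could still impair transport, or TIR1 could cause some degradation without auxin. Parental growth and metabolite profiles in three clones argue against a consequential baseline defect and against clonal peculiarities. They do not prove full activity, since a redundant transporter could be impaired silently. That possibility would mainly limit the interpretation of a null result, and the present claim concerns only location and depletion.

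Access to the degron is another possible obstacle, because TIR1 cannot reach the lysosomal lumen. The tag is cytosolic, though, and loss within an hour shows that it is accessible. This also argues against the stained material being debris already inside lysosomes. Removal of the tag alone could mimic depletion by HA detection, but ubiquitinated membrane proteins are generally extracted or internalised and destroyed, and nothing stated suggests a surviving functional remnant.

Auxin treatment brings more than transporter loss. The compound and its products can alter metabolite profiles, which the treated parental cells will reveal. Recruiting a ubiquitin ligase to the lysosomal surface might also disturb neighbouring proteins or the membrane itself. Parental cells cannot show that, but the rescue can, because the tagged protein is still degraded while untagged transporter remains. Changes due to lost transport should disappear in the rescue, whereas those due to the degradation process should persist. Untreated clones supply the baseline for editing and tagging.

Each credible alternative is thus either unlikely on the evidence or covered by the design. It is reasonable to conclude, with good confidence, that the transporter is correctly located and acutely depletable. The series should proceed as planned.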